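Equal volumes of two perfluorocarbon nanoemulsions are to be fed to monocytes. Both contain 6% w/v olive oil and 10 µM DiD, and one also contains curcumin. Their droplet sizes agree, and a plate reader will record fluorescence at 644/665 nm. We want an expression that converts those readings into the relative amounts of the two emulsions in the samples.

Blank-subtracted signal is droplet amount times brightness: S = Nb. Hence S(loaded)/S(control) = R × N(loaded)/N(control), where R = b(loaded)/b(control).

Spectral distance cannot guarantee R = 1, because brightness also depends on the dye's neighbors in the crowded oil layer. With curcumin and DiD, expect R below 1, although the mechanism is unknown.

To isolate R, make N equal by reading matched, cell-free emulsions at identical dilutions. Their signal ratio is then R. Choose a dye giving 1 within batch variation, or calibrate each formulation separately. Limited evidence favors DiR, which curcumin barely affects, so measure it first.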